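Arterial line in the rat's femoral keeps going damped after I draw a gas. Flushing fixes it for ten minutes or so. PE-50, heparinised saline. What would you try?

Most likely a small clot is forming at the tip, seeded by blood left in the line after each draw. A flush opens a channel through it, and then it regrows. I'd aspirate gently, discard any clot, and flush with about 0.2 mL in short pulses until the tubing and stopcock are clear. Then run heparinised saline, 10 U/mL, continuously at about 0.5 mL/h for an adult rat. A syringe pump on a T-piece works well, but check that it doesn't offset the pressure reading.

If that doesn't hold, check these in order:

- Blood may be creeping back through a small leak. If it advances up the tubing with the stopcock closed, tighten or replace the connections. PE-50 fits a blunt 23 G stub, and trimming a stretched end often restores the seal.

- The tip may be against the wall, or the artery in spasm. Suspect this if moving the leg changes the trace or blood comes intermittently. Straighten the leg, shift the catheter a millimetre or two, put a drop of 1% lidocaine on the exposed artery, and draw slowly, over 15 to 20 seconds.

- Air may be entering during syringe changes. Inspect the stopcock and transducer, purge bubbles away from the rat, and fill the port before connecting.

To separate them quickly, look for bubbles and backflow, move the leg, and then aspirate. Resistance that doesn't change with position points to clot. Watch the mean pressure too: if it falls over successive draws and the line aspirates freely, the rat may be hypovolaemic. Keep samples to 0.1 to 0.2 mL, return the clean dead-space blood, and count flushes in your fluid total.

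If it keeps recurring, replace the catheter or use the other femoral, and avoid forcing a blocked line. Next time, try a rounded polyurethane tip advanced into the lower aorta, where faster flow helps keep it clear.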